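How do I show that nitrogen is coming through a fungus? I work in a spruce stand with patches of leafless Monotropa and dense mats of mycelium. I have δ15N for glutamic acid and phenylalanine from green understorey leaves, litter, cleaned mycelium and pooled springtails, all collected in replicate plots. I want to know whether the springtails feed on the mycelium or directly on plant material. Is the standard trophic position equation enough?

Yes, it suits your question. The equation relies on glutamic acid (Glu) rising about 7–8‰ per feeding step while phenylalanine (Phe) stays nearly constant. That breaks down in plants that live on fungi, because their Phe climbs far above the fungal value and the Glu–Phe difference ends up looking autotrophic. If Monotropa were your target, you would need to compare each amino acid separately with green neighbours and the fungus. Springtails are animals, however, and they lack the plant phenylpropanoid pathway suspected of causing that rise. You can proceed in the normal way.

1. Check your standards and replicate injections, and confirm that both amino acid peaks are cleanly resolved.
2. For every sample, calculate TP = (Glu − Phe + 8.4)/7.6 + 1, using δ15N in per mil. The 8.4 applies to food webs based on terrestrial C3 plants, as yours is.
3. Examine the possible foods first. Leaves should fall near 1 and mycelium at roughly 2–3. Litter may sit above fresh leaves because it already contains microbes.
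4. Compare the springtails with the foods from their own plot. Animals eating plant tissue should be near 2. Animals eating mycelium should be about one unit above your measured fungus, so around 3–4.
5. Carry the analytical error in both amino acids through the equation, and report the variation among plots. An error of 1‰ in the difference shifts TP by about 0.13, so avoid interpreting tiny contrasts.

An intermediate value may reflect a mixed diet or litter eaten along with its microbes. A high value is consistent with fungal feeding, but eating nematodes or other small animals can also produce it. Looking for hyphae in the gut contents of a few fresh specimens will help you tell these apart.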